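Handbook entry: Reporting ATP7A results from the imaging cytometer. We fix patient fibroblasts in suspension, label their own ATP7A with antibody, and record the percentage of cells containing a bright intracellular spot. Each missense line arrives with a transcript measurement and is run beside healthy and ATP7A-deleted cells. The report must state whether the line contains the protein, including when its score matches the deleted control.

1. Record spotless lines as unresolved. The spot is ATP7A concentrated in the Golgi, and a normal amount can fade into background when dispersed.
2. If transcript is normal, suspect failed Golgi localisation before degradation. This expectation rests on few lines, so always check it.
3. Run a Western blot with equal loading beside both controls, because it measures protein regardless of location.
4. Report a normal band as protein present but not concentrated in the Golgi. For a weak band, check splicing before proposing instability, since exon skipping can leave total RNA unchanged.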